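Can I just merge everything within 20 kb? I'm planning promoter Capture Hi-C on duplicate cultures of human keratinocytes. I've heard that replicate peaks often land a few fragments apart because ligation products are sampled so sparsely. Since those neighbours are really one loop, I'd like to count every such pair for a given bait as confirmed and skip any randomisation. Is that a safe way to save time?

Keep the randomisation. Exact matching does understate reproducibility, and sparse sampling probably contributes. Many neighbours probably are one loop, but a wide window can also pair unrelated calls.

Findings vary among labs, so test your cultures. Shuffle one list, keeping each bait's call count and the distribution of distances from baits. Among calls lacking an exact partner, compare the proportion rescued in real and shuffled data, starting at 20 kb and working down. If the real rescue is much greater, take the tightest window that retains most of it. If the two are similar, match exactly.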